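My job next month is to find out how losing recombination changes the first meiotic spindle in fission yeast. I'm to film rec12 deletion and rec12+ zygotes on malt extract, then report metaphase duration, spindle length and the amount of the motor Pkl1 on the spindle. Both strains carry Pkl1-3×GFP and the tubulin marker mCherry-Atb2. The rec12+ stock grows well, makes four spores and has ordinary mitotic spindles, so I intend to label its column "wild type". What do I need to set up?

My "wild type" column would list a metaphase that lasts too long and a spindle that is too short. Pkl1-3×GFP does both in fission yeast meiosis I, while leaving growth, spore counts and mitotic spindle dynamics looking normal. So I need four strains: each rec12 genotype with and without the motor tag, all carrying mCherry-Atb2.

1. I'll film about 20 zygotes per strain on malt extract at 25°C, taking a stack every minute for 180–240 minutes.
2. I'll split each spindle length trace into assembly, the metaphase plateau and anaphase elongation. Within each genotype, I'll compare tagged and untagged lengths and durations for each phase. This step decides which measurements I can keep.
3. I'll score spindle collapse and microtubules protruding from the spindle, including in neighbouring mitotic cells to separate the medium from the type of division. If a one-in-ten defect would change my conclusion, I'll score about 100 cells per strain.
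4. Where only tagged cells are abnormal, I'll drop that phase or try another tag and test it the same way. If tagged and untagged rec12+ cells both look odd, I'll examine the medium, the marker and whether the feature is normal in meiosis. Where both look normal, I'll proceed.

Assembly looks normal with this tag. Provided that also holds in the deletion, I'll measure Pkl1 one minute before the plateau. On sum projections, I'll divide background-subtracted, integrated GFP by the corresponding tubulin signal to allow for microtubule amount. I'll call this the level of tagged Pkl1, since normal assembly doesn't prove that the native protein loads equally.

My benchmate, reading this, asks, "Does anyone know why the GFP does that?"

The likely reason is that it partly inactivates the motor, because tagged cells and cells lacking Pkl1 both form protrusions. That falls short of proof. Either way, my metaphase numbers will come from the strains with untagged Pkl1.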